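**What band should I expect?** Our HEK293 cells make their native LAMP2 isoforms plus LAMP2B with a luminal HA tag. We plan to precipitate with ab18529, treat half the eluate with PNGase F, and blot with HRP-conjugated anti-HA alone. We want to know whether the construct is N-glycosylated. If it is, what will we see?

**Best answer:** Antibody heavy chain is the usual worry near 50 kDa, but your direct conjugate needs no secondary antibody that would light it up.

You are also capturing one isoform from among close relatives, which misleads when the readout cannot tell whose signal it is reporting. Indeed, ab18529 can bring down substantial LAMP2A, probably by cross-reaction, so LAMP2A's partners can be mistaken for LAMP2B's. However, you detect only HA, and only your construct carries it. LAMP2A may well be on the beads, but it cannot contribute to that band.

Go ahead as planned, running treated and untreated halves side by side. Expect a broad band around 100 kDa to drop to roughly half that size if the construct is normally glycosylated.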